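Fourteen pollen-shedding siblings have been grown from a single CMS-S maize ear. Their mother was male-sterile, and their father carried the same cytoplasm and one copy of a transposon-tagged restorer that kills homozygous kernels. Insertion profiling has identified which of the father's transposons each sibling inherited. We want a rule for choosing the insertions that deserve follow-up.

Retain any insertion carried by at least twelve of the fourteen, and investigate the plants that lack it. The rule follows from how pollen is selected.

Half the father's grains inherit his restorer. The rest fail unless they acquire another, which happens with some probability u, summed over the many loci whose loss restores function. Among equally competitive working grains, the fraction lacking the original is e = u/(1 + u). These absences are real, so extra reads cannot remove them.

For independent events, the probability of j noncarriers is C(14, j) × e^j × (1 − e)^(14 − j). Taking e = 0.05, allowing zero, one or two absences retains the causal insertion with probability 49%, 85% or 97%. Two is the smallest allowance exceeding 95%. An unlinked heterozygous paternal insertion passes with probability (91 + 14 + 1)/2^14, under 1%, so tolerance costs little.

The value of e is assumed and needs updating as you genotype. Verify noncarriers by PCR and cross them to known CMS-S heterozygotes. Normal kernels reveal a nonallelic restorer and spare the candidate, whereas about half defective kernels weigh against it.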